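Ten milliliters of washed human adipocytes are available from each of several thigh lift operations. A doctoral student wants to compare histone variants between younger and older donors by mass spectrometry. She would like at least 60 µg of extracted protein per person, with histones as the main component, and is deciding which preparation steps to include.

Recovered histone equals the starting amount multiplied by the fraction surviving each step. A conventional preparation gives H × n × e, where H is the histone present, n is nuclear recovery and e is extraction efficiency. Extracting whole cells gives H × e. Assuming similar efficiencies, omitting nuclear isolation multiplies yield by 1/n.

For adipocytes, that factor can be two or three, enough to decide whether she meets her target. The penalty in purity is modest, since these cells are mostly oil and their nonbasic proteins are largely insoluble in acid. She can anticipate around 100 µg, with histones making up some two thirds of the stained protein.

She should therefore drain the cells, add 0.33 M sulfuric acid (10 mL is a starting guess) and promptly apply five Dounce strokes. A 10-minute spin at 250 × g lets her remove the oil. To keep e high, she remixes everything else and rotates it for 2 hours at 4°C. An hour at 100,000 × g and 4°C leaves a supernatant ready for 25% trichloroacetic acid precipitation.

The size of the gain is thinly documented and depends on the nuclear protocol. Immunoblotting equal cell equivalents before and after extraction will reveal her own recovery.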